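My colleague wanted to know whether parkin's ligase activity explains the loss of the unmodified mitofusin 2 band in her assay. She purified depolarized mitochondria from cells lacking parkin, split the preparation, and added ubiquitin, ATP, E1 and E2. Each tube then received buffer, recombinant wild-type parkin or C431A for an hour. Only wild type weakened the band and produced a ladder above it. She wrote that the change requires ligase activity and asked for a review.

Most people would begin by comparing wild type with the catalytic mutant, and here that is the right choice.

The comparison becomes unreliable when parkin is expressed in living cells and the readout is the amount of a target protein. Mutating the catalytic cysteine can also relieve transcriptional repression, so the target may recover because more is made. In that setting, one keeps the enzyme intact and moves it away from DNA with a nuclear export signal.

Her parkin first met the mitochondria after they had been purified. Mitofusin 2 is encoded in the nucleus, and every tube started with the same finished protein and no means of making more. Repression cannot contribute, and an export construct would add nothing.

She should quantify as usual, normalizing the unmodified band to a stable matrix protein and expressing it relative to the buffer tube. With equal parkin inputs and independent repeats, her conclusion stands. The band loss depends on ligase activity, and the ladder is consistent with conversion to ubiquitinated forms.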